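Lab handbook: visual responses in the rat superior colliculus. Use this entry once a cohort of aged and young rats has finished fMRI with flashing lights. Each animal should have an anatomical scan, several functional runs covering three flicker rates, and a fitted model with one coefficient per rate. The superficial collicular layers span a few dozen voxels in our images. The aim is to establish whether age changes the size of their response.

Most people would first trace the structure in each rat, average the strongest voxels, and trust any bias to cancel between ages. However, an outline can affect one group more than the other, so a difference seen with tracings may vanish with a template.

1. Declare the primary analysis in advance, so the results cannot choose it for you.
2. Make an atlas template mask and individual tracings drawn blind to age. Give this the most care, because the outline appears to matter most. Generous tracings might admit vessels, while templates might miss misregistered peaks.
3. In each mask, select the top 10% of voxels by each rate's t-statistic, and again by one F-test of all rates against baseline. Use the fixed F set for rate comparisons and connectivity, so you compare the same tissue.
4. Add a whole-mask average or selection from independent runs, because picking peaks also picks favorable noise.
5. For every combination, compute percent signal change as 100 × mean condition coefficient / mean baseline signal in the same voxels.
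6. Report both group means and their difference with its confidence interval each time. Keep the animals and model fixed, and change one choice at a time to locate disagreements.
7. Subtract each rat's template amplitude from its traced amplitude and compare these differences between ages. Losing significance does not itself establish a group-by-method interaction.
8. If methods disagree, look for the reason by comparing mask volume, registration and temporal signal-to-noise between ages, and checking that selected voxels lie inside the structure.

Claim an age effect firmly only if its direction and approximate size hold across outlines. Otherwise call it method-dependent, or provisional if you tried one outline. This precaution rests on limited human evidence that does not show which outline is more accurate. Step 7 checks it in your rats.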